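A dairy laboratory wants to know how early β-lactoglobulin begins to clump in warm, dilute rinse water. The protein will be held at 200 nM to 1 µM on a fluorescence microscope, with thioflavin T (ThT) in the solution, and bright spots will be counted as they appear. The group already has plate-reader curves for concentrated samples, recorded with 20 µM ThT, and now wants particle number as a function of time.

Most people would carry over the 20 µM. To see why that can mislead, consider how a spot is recorded. A particle must first form and then be bright enough to find. At dye concentration D, therefore,

counted(D) = formed(D) × fraction detected(D).

You want formed(0). Adding dye may improve detection, but it can also reduce formation, possibly by binding to assembling species, and 20 µM supplies a hundred dye molecules per protein at 200 nM. Dilute full-length p53 can be inhibited by just 10 µM ThT, whereas 1 µM shows its individual aggregates without significant disturbance. That knowledge comes from one protein, so the milk protein needs its own check. The equation tells you how to proceed.

1. Keep D small. Filter the stock, measure its concentration by absorbance, and begin at 1 µM in all samples.
2. Isolate the formation term. At the lowest protein concentration that clumps measurably, incubate with 0, 0.5, 1, 5 and 10 µM ThT. Equalize the dye at the end so that detection is comparable. Adopt the lowest level that allows live imaging and matches the dye-free reaction in counts, areas and intensities.
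3. Raise the detection term through imaging. Average about 50 frames of 50 ms, bandpass filter to find particles, and sum (I − B)/B over each one, where I is pixel intensity and B is background.
4. Avoid transfer losses. Grow particles in 30 µL droplets clear of the walls of a sealed, humidified glass-bottomed chamber, and revisit fixed fields.
5. Allow for slow formation by running a pilot of up to 72 hours before fixing the duration.
6. If you need mass, measure the soluble protein and subtract it from the initial concentration. Spots seen below the solubility limit may be soluble oligomers, so keep them out of fits to mature aggregates.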